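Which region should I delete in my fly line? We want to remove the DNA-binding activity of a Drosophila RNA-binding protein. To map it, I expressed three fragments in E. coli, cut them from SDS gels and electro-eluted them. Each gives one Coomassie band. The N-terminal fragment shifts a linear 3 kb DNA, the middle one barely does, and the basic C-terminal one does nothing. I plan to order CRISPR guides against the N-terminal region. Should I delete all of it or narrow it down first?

Hold the order, because your map may reflect how much bacterial RNA each fragment carries. RNA can survive SDS purification without showing up with Coomassie, and it can suppress DNA binding, probably by covering the binding surface. Your apparently inactive fragment could be a good binder. Repeat the mapping with and without that RNA.

1. For each fragment, incubate three 500 ng samples at 37°C for 30 minutes with buffer, 2 units of DNase I, or 0.5 units of RNase A plus 20 units of RNase T1. On stained 1% agarose, identify each band by the enzyme that removes it.

2. Divide each stock. Give one portion the lowest RNase dose that clears the RNA, and mock-incubate another. Leave out DNase, which would destroy your probe, and save some RNase-free protein for RNA-binding controls.

3. Verify that the treated protein remains soluble, shows no RNA on a gel, and has an A260/280 around 0.5–0.7 once digestion products are removed. If it precipitates or retains RNA, try anion exchange or on-column 4–8 M urea washes with refolding. Both can remove most RNA, but their effect on DNA binding is untested, so assay the product.

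4. Titrate equally old treated and mock portions side by side, since RNA can decay in storage. Start with 0.1–0.8 µg protein and 10–15 ng DNA for 30 minutes at 37°C, adjusting to span the shift.

5. Include DNA alone and DNA with each carried-over RNase concentration, because RNase A can bind DNA. Run both protein portions without probe too. Host DNA can imitate a shift and may run more slowly after digestion.

Count a fragment as binding if free probe disappears with increasing protein, the shifted band is absent without probe, and RNase alone shifts nothing. Choose your deletion from that map, remembering that binding in flies still needs its own test.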